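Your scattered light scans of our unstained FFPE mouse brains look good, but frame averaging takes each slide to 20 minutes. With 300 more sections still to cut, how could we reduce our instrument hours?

If the slides are currently dewaxed, I would first try scanning the new sections while they are still in paraffin. Xylene leaves unstained tissue almost transparent, with gray matter especially faint. Sections in wax scatter much more strongly, probably through greater refractive index contrast, which allows shorter exposures and could remove most of the need for averaging.

Brighter images don't guarantee better angles, so pilot this on three or four adjacent pairs at your usual thickness. Prepare one of each as usual, and simply dry the other, free of dust and below the wax's melting point, with no solvents or mountant. Reset the exposure to avoid saturation and save individual frames, so one scan lets you compare averages of 1, 2, 4 and 8. Choose the fewest that preserve usable pixel counts and repeat within about 5° in your faintest region of interest, checking that directions match the usual preparation. You can still dewax and stain afterward.

If the sections are already scanned in wax, or the preparation has to stay, use brighter illumination, fewer but longer exposures, or 2 × 2 binning where resolution allows. Keep angular steps at 15° or finer if crossings matter.

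Before cutting, plan to fit as many sections per slide as your field of view covers, and consider whether alternate sections would suffice. At one section per scan, going from 20 minutes to 5 would reduce 100 hours to 25. Use one preparation throughout any comparison, including with slides already scanned, since it changes which fibers you detect.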